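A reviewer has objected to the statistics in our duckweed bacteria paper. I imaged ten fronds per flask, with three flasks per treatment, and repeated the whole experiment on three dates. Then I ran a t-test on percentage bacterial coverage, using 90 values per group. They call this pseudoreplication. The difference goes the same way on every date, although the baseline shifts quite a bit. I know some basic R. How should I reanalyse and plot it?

The reviewer is right: the treatment was applied to flasks, so fronds are subsamples. Average the ten fronds in each flask, giving nine values per treatment, and include date as a block to absorb the baseline shifts.

With one row per frond in `d`, run:

```r
d$date <- factor(d$date)
f <- aggregate(coverage ~ date + treatment + flask, d, mean)
m <- lm(coverage ~ treatment + date, f)
summary(m)
confint(m)

library(ggplot2)
ggplot(f, aes(treatment, coverage)) +
  geom_jitter(data = d, width = 0.15, height = 0, colour = "grey80") +
  geom_point(size = 3) +
  facet_wrap(~date)
```

This plots flask means over faint frond values, with a panel per date to show that the effect repeats.

- Check the residuals with `plot(m)`. If their spread changes near 0 or 100%, logit-transform the flask proportions.
- Check consistency by adding `treatment:date`. If the effect varies substantially, report it by date. A paired test on the three pairs of date means is a stricter alternative, but has little power.

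Report the difference in percentage points with its 95% confidence interval, even if the p-value rises. Tell the reviewer that flasks are now the experimental unit, with n = 9 per treatment across three independent experiments.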